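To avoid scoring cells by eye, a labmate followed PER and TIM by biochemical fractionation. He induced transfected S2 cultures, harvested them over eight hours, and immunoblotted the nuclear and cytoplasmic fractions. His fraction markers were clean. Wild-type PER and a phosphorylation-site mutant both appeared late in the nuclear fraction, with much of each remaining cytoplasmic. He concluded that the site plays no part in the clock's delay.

Clean fractions show where the proteins were, but cannot show what held them back. Both forms of PER ride in with TIM, which depends on importin α1. Where that adaptor is scarce, as it seems to be in some S2 sublines, both may accumulate at the same sluggish rate despite a real difference in regulation.

The missing control is a wild-type culture co-transfected with full-length importin α1 under a constitutive promoter, beside one given empty vector. He should harvest at 0, 1, 2, 3, 4, 6 and 8 hours. An earlier rise or larger final nuclear share with importin indicates limiting capacity. He should then compare mutant and wild type in that subline, both with and without a fixed supplement, as an excess could cover a mild defect.

His leftover lysates can be probed for importin α1, a useful check because the evidence for shortages is limited. For now, he should describe the lag as possibly reflecting low importin. Overexpression appears not to shift period in flies, so the site's role in the clock must be settled in pacemaker neurons.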